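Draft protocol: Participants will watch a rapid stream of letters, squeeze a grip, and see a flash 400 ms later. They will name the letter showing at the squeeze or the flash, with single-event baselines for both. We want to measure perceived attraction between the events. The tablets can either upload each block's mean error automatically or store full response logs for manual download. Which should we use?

Comments: A block mean lumps together responses that may have arisen in different ways, and a sharp change in one kind is muted by the rest. An antibody that binds both singly and doubly phosphorylated protein has this weakness. A drug can turn much of one form into the other while the band barely changes.

Here the hidden kinds would be answers about the requested event and answers about the other one. Confusing them on 3% of trials would move each mean inward by about 12 ms, the error rate times the delay, and we would credit perception. This is known for rotating clocks and needs checking for letters.

Take the logs, because corrected means cannot separate occasional confusion from binding.

1. Convert letters to times from the squeeze, keeping answers near the other event.
2. Fix each person's two distributions from their baseline means and variances.
3. Fit a mixture with one wrong-event rate shared by both judgments.
4. Compare it by AIC with null and causal-inference models.
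5. Before interpreting the winner, check by simulation that our letter rate and trial count let us tell the models apart.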